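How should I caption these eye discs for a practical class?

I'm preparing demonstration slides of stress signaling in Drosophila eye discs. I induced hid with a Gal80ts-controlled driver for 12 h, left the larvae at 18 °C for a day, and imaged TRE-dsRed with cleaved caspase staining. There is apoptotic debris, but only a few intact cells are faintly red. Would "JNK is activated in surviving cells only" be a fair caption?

The red signal arises when JNK drives transcription and the resulting protein accumulates and matures, which takes hours. Cells deep into apoptosis lose reporter signal and are eventually cleared. After a day of recovery you may have missed nearly the whole response, so that caption isn't supported.

Collect discs at 0, 6, 12 and 24 h after the pulse, with identically shifted controls lacking hid. Expect a weak signal initially, your best chance at around 6 h, and little after a day. Those estimates are qualitative, so choose the time at which your own slides show dsRed in caspase-positive cells.

If an early sample has caspase but baseline dsRed, allow more recovery. If death is extensive and only survivors glow, shorten the pulse, even though fewer cells will die. For puc-lacZ in wing discs, about 6 h of induction plus 6 h of recovery reveals both populations.

Also mark the driver domain with GFP and score it apart from caspase. Red survivors inside it may simply be responding to their own Hid.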